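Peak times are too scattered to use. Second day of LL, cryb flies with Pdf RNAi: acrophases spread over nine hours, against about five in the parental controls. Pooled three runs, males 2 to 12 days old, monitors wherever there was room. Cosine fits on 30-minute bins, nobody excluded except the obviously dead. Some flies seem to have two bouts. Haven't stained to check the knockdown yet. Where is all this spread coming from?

Most of the extra spread probably comes from pooling flies whose phase is unusually sensitive to conditions, with the cosine fit exaggerating it. Without CRY and PDF, phase in LL can move by hours with brightness while cryb controls barely shift, and a knockdown may behave similarly.

1. Runs, shelves and ages differ. Measure light where each monitor sat, then replot phase by intensity, run and age. Tight groups with different means point to light level or entrainment history, including days in LD.
2. A single cosine misplaces two bouts, landing between them or following the larger. Inspect individual actograms, smooth over two to three hours and score each bout separately. Apply one rhythmicity threshold to all genotypes, report exclusions, and use circular SD, since range grows with sample size.
3. Knockdown may be uneven. Suspect this if clean, single-bout flies still scatter within one monitor. Stain about ten brains per genotype for PDF, checking large and small LNvs. If signal remains, add UAS-Dicer-2 or switch to Pdf01 cryb.

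The first two checks take an afternoon with a light meter and your existing files. Next time, use 32 males per genotype, aged 3 to 5 days, mixed across monitors at matched light intensity, with exactly five LD days and a week of LL so you can estimate period too. Before claiming a general advance or delay, check that it holds at roughly 30, 300 and 1,000 lux.

If the scatter survives all that and appears in the null, report it as part of the phenotype.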